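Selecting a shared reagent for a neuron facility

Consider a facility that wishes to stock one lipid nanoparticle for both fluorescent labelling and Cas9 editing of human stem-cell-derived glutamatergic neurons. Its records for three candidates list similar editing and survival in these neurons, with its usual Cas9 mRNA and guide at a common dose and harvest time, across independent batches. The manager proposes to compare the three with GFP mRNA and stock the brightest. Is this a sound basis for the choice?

The proposal is sound. Selection by reporter goes wrong when brightness is taken as evidence of editing that nobody has measured. In cultured human neurons of stem-cell origin, the more fluorescent of two formulations can be much the poorer vehicle for Cas9 mRNA and guide. Dim candidates should therefore normally be tested with the editing cargo before they are rejected.

In this facility, that information is already on file. It covers the same candidates, the relevant cargo and the same cell type under matched conditions, and it shows that any of the three would serve for editing. Repeating the comparison is unnecessary unless the editing cargo or cell type changes. What remains to be decided is performance in labelling, for which fluorescence is the direct measure.

The manager should apply equal doses of GFP mRNA, image the cultures at the same time with the same settings, and check for visible toxicity. The brightest well-tolerated formulation is the one to stock.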